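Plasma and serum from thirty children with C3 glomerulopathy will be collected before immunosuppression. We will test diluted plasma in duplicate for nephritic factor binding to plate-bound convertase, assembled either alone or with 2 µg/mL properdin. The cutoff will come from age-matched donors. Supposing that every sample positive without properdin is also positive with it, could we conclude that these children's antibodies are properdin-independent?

The argument rests on a category staying the same after a small perturbation. Categories conceal any movement within them, and a stronger perturbation might move the measurement much further. An unchanged binding category says even less about activity.

Here the perturbation is less properdin than the children would normally have in circulation. A properdin-inhibited antibody may lose roughly a third to two thirds of its signal at that dose and still be called positive. The cohort could appear uniformly independent while containing antibodies that stabilize convertase in serum only under properdin blockade.

The supposed result would show detectable binding at 2 µg/mL, and would leave the subtype undetermined. To determine it, add hemolytic stabilization time courses on the sera, mixed equally with normal serum, with and without a properdin inhibitor. Reserve "independent" for samples exceeding the donor cutoff in both conditions, and use "inhibited" for those exceeding it only under blockade. Expand the ELISA to zero, 0.5–4 µg/mL and higher, and compare the half-maximal inhibitory concentrations with those of functionally typed references as supporting evidence.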